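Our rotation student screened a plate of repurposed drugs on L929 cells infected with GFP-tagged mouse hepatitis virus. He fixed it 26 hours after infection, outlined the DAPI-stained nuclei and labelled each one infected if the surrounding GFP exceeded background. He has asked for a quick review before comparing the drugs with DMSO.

This rule overlooks fused cells that are dying. They lose GFP quickly, so by 26 hours some attached syncytia may be dark and labelled uninfected. DMSO wells probably contain the most, which could hide useful drugs.

He should add a DAPI-only step that merges tightly packed nuclei and keeps large clusters as syncytia. It should recover examples marked by hand while leaving equally dense uninfected wells almost empty. He can then report syncytia, GFP area and cell number together, overlaying the masks to see how much his original rule missed.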